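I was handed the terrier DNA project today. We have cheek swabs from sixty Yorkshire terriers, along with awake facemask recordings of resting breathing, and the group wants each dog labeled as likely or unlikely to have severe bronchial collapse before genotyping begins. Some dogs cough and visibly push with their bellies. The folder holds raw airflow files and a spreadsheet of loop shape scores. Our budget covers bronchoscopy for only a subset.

Any genetic association will depend on these labels, so I need to think before sorting that spreadsheet. A badly affected dog can get most of its air out at once, probably by abdominal effort, then spend most of expiration barely exhaling. On a volume axis that long stretch shrinks to a sliver. If I sort by scooping, I could put severe cases among the controls and dilute a real association. I need the raw signals against time.

I'll take five to ten steady breaths per terrier and check the zero, since a small offset accumulates across a long tail. Expiration will end at the next sustained inspiration. Stopping at the first noisy zero crossing would discard the very thing I want.

On each flow-time plot, I'll draw a line at 25% of peak expiratory flow. The time from the post-peak drop below it to the end of expiration, divided by expiratory time Te, is my low-flow fraction.

Next I'll plot the volume still to be exhaled, V(t), looking for a steep fall that levels out. My area percentage is 100 × ∫V(t)dt / (tidal volume × Te). Constant flow gives 50%, and early emptying lowers it. Peak expiratory over peak inspiratory flow will be supporting evidence, and I expect it to rise. The expiratory-to-inspiratory time ratio overlaps too much with health to help.

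Using each dog's medians, I'll provisionally flag a fraction above 0.14 or an area of 31% or less. I'll inspect borderline or conflicting results, confirm that the pattern repeats, and look for leaks or resting pauses.

Those cutoffs rest on thin evidence and are untested for milder disease or other causes of cough. I'll spend the bronchoscopy budget on blinded checks of flagged and unflagged coughing dogs. The loops stay as secondary plots for bronchitic scooping, and I'll tell the geneticists that unflagged dogs may still have collapse.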